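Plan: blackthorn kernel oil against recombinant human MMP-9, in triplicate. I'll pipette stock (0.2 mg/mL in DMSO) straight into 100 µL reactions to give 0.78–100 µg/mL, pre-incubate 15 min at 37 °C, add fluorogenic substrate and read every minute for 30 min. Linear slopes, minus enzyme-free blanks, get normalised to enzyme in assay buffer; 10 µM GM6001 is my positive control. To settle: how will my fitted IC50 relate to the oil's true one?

The fluorescence slope reports substrate cleavage, so anything added with the oil that slows MMP-9 will be scored as inhibition. The stock is only 200 µg/mL, which means that reaching 100 µg/mL takes 50 µL per 100 µL reaction, or 50% DMSO. Solvent then tracks dose down the series: 12.5% at 25 µg/mL, about 3% at 6.25 µg/mL and 0.39% at the bottom.

Around 1% DMSO is usually tolerated, but tens of percent will disturb substrate binding and enzyme structure. The buffer reference contains no DMSO, enzyme-free blanks cannot correct for lost activity, and GM6001 shows only that the enzyme can be inhibited. A completely inert oil would therefore still give a convincing curve. If DMSO halved activity at roughly 10–25%, the apparent IC50 would be 20–50 µg/mL.

The fitted IC50 will most likely be lower than the true one, overstating potency, and the oil may have no IC50 in this range at all. Prepare a 10 mg/mL stock, checking that it disperses uniformly, dilute it serially in DMSO and add 1 µL per well. Normalise to enzyme in 1% DMSO. A DMSO-only series at 0.39–50% would show how much of the original curve the solvent explains.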